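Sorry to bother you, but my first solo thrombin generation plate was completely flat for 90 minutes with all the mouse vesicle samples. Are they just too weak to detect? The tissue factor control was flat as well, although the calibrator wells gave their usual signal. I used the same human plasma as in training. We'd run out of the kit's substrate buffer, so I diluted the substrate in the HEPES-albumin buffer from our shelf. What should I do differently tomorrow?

The likeliest cause is missing calcium. The kit's substrate buffer supplies the calcium chloride that restarts clotting in citrated plasma, and ordinary HEPES-albumin buffer has little or none. The calibrator cleaves substrate without calcium, which explains why it still worked. As the tissue factor control was flat too, this plate says nothing about your vesicles' strength.

Tomorrow, use new kit buffer or make 20 mM HEPES, pH 7.35, with 60 mg/mL BSA and 100 mM calcium chloride. In the usual format of 80 µL plasma, 20 µL sample and 20 µL substrate mix, that gives about 16.7 mM calcium, but check the volumes against your protocol. Warm the buffer to 37 °C, add the substrate to 2.5 mM just before use and vortex immediately.

Before thawing more vesicles, run the tissue factor control with and without calcium. A curve within about 10 minutes in the calcium wells alone confirms it. If both stay flat, make up fresh tissue factor, then try a new plasma aliquot, checking that it's citrated.

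Once the control works, rerun the vesicles alongside a buffer-only blank. If they then look weak, try more per well, as mouse tissue factor can behave differently in human plasma. It's an easy thing to miss, because the buffer's name doesn't mention calcium.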